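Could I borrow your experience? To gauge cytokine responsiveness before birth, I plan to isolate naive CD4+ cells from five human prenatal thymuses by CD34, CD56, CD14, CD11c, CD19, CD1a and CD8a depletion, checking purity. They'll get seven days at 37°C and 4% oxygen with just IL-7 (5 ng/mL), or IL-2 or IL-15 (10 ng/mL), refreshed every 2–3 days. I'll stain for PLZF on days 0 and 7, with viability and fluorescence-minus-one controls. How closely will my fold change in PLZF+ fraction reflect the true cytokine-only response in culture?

Let's sketch what could signal to these cells besides the added cytokine. Human T cells can express MHC class II, and thymocyte-to-thymocyte contact can select PLZF+ cells, so we might wonder whether neighbours will trigger one another's receptors in the well. To distort our answer, that would have to supply a substantial part of the week's growth or survival advantage. But we have depleted immature cortical thymocytes, dendritic cells, monocytes and B cells. The mature naive cells left carry little class II, offer weak costimulation and receive no added antigen, while cytokines such as IL-7 can directly drive survival and division in cells this young. Any contribution from mutual stimulation is therefore likely to be small, and class II blockade isn't a prerequisite.

Next we should consider what a fraction measures. It can rise through preferential division, better survival or PLZF induction. All three can be real cytokine responses, so this limits our claims about mechanism without invalidating the measurement. It matters most with IL-2 or IL-15, which generally sustain naive cells less well than IL-7. If viability drops sharply there, we could see enrichment without expansion, and live cell counts would distinguish them.

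With good starting purity and our viability and fluorescence-minus-one gates set at both time points, the fold change should closely reflect the cytokine-only response in culture, within ordinary donor and gating variation. We can proceed as planned and report each donor's day 7 to day 0 ratio as enrichment of PLZF+ cells under that cytokine.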